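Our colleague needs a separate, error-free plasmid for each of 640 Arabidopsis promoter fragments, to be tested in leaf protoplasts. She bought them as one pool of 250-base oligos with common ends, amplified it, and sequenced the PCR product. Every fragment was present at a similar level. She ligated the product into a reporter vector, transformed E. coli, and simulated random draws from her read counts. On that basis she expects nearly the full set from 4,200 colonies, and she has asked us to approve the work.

Her reads were taken before ligation, so they describe a different population from the one she will pick. Ligation, transformation and plating can alter abundances more than PCR does, even among inserts with identical lengths and ends. Her simulation is a best case that may be about 10 to 45 percentage points too high. More colonies would be poor insurance, since they mostly repeat the fragments that became common.

That range rests on little evidence, and some pools clone evenly. She should allow for getting only half the promoters until she has measured her own library, as follows.

1. Estimate the independent transformants, which should far outnumber the picks. If she must transform again, she should keep liquid outgrowth brief, because sibling cells contribute no new inserts.

2. Scrape representative plates holding many more than 4,200 colonies and sequence the plasmids with minimal amplification. Reserve other plates from that transformation for picking. This is the step that matters most.

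3. Downsample the plasmid and PCR reads to equal totals and compare them. Poor correlation, vanished fragments and a higher Gini coefficient, which measures inequality, indicate skew.

4. Sequence a few dozen single clones to estimate u, the share of picks that are pure and readable, and q, the share of those that are error-free. So few clones cannot establish coverage.

5. Take each fragment's frequency p from the scraped plates and average 1 − (1 − u·p·q)^N over all 640, entering zero for undetected fragments. This is the expected fraction recovered after N picks. Choose N from the curve. If it levels off too low, reclone independently or reorder the missing promoters as a smaller pool.

6. Pick in batches and plot distinct correct promoters against colonies picked. Lower the forecast if progress lags, and stop once finding another promoter costs more than remaking it.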